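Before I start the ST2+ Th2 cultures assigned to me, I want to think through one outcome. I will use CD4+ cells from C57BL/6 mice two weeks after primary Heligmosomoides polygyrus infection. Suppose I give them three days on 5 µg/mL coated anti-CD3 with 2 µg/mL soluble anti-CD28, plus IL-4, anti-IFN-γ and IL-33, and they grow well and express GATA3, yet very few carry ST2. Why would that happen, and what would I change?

That is the expected outcome of those conditions. Standard polarization of infection-primed cells expands GATA3+ cells strongly but yields next to no ST2 or amphiregulin, and IL-33 makes only a small difference. Compared with IL-2 plus IL-33, the ST2+ Th2 cells fall in absolute number as well as frequency.

The main inhibitory ingredient is anti-CD3/CD28. How it acts remains open. It may suppress the ST2 response inside each cell. Alternatively, the responsive cells may die, or lose out to others that grow faster. An endpoint stain and count would not tell those explanations apart. Fortunately, removing the stimulation works whichever is true, because the infection has already primed the cells to respond to the cytokines.

I'll therefore rewrite the protocol before using any mice.

First, I'll remove anti-CD3/CD28, IL-4 and anti-IFN-γ altogether. I have no grounds for treating a lower dose or shorter exposure to the activating antibodies as harmless.

Second, at the two-week harvest I'll take the whole CD4+ fraction from spleen and mesenteric lymph nodes, and adjust it to 0.5 million cells/mL in complete RPMI 1640 supplemented with 10% FBS.

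Third, I'll supply 25 ng/mL IL-33 and 100 U/mL human IL-2 for five days, feeding with fresh medium and cytokines when needed. A well with IL-2 only will show me how much IL-33 contributes.

Fourth, I'll gate live GATA3+ST2+FOXP3− cells and record both their share of the culture and their number per well. I shouldn't expect uniform staining, as a normal result has ST2 on somewhat over half of the cells expressing IL-4.

Finally, if later work needs a larger supply, I'll accept a less fully characterized population and add 25 ng/mL each of IL-25 and TSLP. There is no yield benefit in trying only one. For the first run, I'm going with uncoated wells, IL-2 and IL-33.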